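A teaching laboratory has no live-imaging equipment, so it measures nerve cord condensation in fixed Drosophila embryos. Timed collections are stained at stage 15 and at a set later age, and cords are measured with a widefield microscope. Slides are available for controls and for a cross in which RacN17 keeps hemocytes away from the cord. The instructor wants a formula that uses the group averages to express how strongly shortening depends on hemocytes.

Each embryo supplies one length, so shortening comes from cohort means: S = (early mean − late mean)/early mean. If losing hemocytes removes a fraction f of it, then S(without) = (1 − f) × S(control), giving f = 1 − S(without)/S(control).

The RacN17 slides cannot supply S(without). Their hemocytes were depositing collagen IV in the head until fixation, a condition that brings gut herniation, distorted cords and an additional shortening deficit, d. Substituting them yields f + d/S(control), an overestimate.

Instead, fix serpent mutants that never form hemocytes, together with marked siblings of the same ages. Confirm by staining at stages 13–14 and later that the cells are missing everywhere, including the head. Tally herniated guts and kinked or broken cords, analyze those specimens separately, and apply the formula to the rest.

Here f covers all hemocyte activities over the sampled interval. Little evidence exists on the size of d, so the old slides cannot be corrected, although processing both genotypes together would let the class check the difference.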